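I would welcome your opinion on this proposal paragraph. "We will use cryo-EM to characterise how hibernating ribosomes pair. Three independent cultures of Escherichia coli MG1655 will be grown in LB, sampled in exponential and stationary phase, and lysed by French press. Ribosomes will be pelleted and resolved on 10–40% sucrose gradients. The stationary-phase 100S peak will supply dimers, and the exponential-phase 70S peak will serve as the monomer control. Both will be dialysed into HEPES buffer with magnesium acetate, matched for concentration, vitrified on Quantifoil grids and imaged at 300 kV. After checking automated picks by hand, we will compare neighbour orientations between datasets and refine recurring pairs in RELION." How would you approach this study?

The comparison depends on pairs that leave the gradient still being pairs when they freeze, so I want to follow them through the preparation. The French press can shear polysomes, leaving disomes that sediment near 100S. However, stationary cells contain few polysomes, and translating pairs should be distinguishable by their tRNAs and lack of hibernation factors. Pelleting could encourage aggregation, but the subsequent gradient and the 70S control largely cover that.

Dialysis concerns me more. It removes sucrose that would spoil contrast, but it also leaves purified dimers for hours without a potentially stabilising solute or a pool of free RMF and HPF. In E. coli, these factors promote a fairly labile contact between the small subunits, without the direct bridge that long HPF forms in many other bacteria. Magnesium acetate helps keep each 70S intact, but does not guarantee that two stay together, especially at the low concentrations used for grids. A real 100S peak could therefore reach the microscope mostly as monomers. Both datasets would look alike, or the surviving pairs would represent only the sturdiest arrangement, and checking picks could not recover what was lost.

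Blotting and the air-water interface can also crowd and align ribosomes, creating apparent partners. The concentration-matched control is well suited to exposing that, although it cannot protect real pairs from separating.

I would keep the design with two additions, since I think dissociation is a substantial risk, though I cannot predict its extent. First, I would rerun some dialysed 100S material, at the concentration intended for freezing, on an analytical gradient before committing microscope time. Second, I would stabilise a portion in a mild glutaraldehyde gradient and quench it before dialysis, treating the 70S control identically to reveal pairs created by crosslinking. Any surviving unfixed dimers would then provide a check on the stabilised geometry.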